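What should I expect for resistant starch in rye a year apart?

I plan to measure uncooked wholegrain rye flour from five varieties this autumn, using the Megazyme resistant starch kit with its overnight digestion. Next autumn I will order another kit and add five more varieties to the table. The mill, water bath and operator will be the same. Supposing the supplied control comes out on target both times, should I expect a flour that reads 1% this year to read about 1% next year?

Best answer: The usual approach is to accept every run whose control passes and combine the numbers. Its flaw is that the control can hold steady while a flour moves. In uncooked wheat wholemeal digested for 16 hours, changing nothing but the pancreatic α-amylase lot can double measured resistant starch, even at the same labelled activity. Kit controls and purified high-amylose bread wheat starch can barely change at the same time.

That is known for wheat, so for rye it is a risk to check. You cannot predict next year's reading from the control, and you should not predict 2% either, since doubling is neither typical nor a ceiling. Here is how to find out.

1. Write down the α-amylase lot this autumn. If its shelf life allows, reserve enough for all ten varieties and an overlap with its replacement. Staying with one lot removes the lot difference, though it does not prove the absolute values accurate.
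2. Store some of every flour sealed and frozen, and include one as a reference wholemeal beside the kit control in every run.
3. Before using another lot, mix a sample of each kind of rye wholemeal thoroughly. Assay these and one kit control in triplicate with both lots, keeping everything else identical.
4. Compare each material's two means against the scatter of its replicates. If a flour moves and the control does not, the control is missing a lot effect, so do not pool. If both move, suspect general enzyme strength or preparation, and again do not pool. If neither moves, the lots are comparable for that flour within your precision.
5. Do not apply one correction factor unless the flours shift alike. If you need an exact ratio between varieties, claim only what both lots support.

Combine the two years if they share a lot or the lots agree on every kind of flour. Otherwise, reassay all ten together with one lot.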